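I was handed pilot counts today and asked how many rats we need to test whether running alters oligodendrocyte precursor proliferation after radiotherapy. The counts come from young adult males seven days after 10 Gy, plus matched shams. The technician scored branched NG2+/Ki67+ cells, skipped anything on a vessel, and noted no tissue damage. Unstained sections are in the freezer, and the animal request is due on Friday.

My sample size depends on the precursor mean and variance, but do these counts give me either? Microglia can divide with their branches intact and label for NG2 without any lesion. This exposure raises dividing microglia roughly eightfold, and skipping vessels only removes pericytes. I could end up powering the experiment partly on a microglial response.

I'll stain frozen spares from both groups for Iba1 alongside NG2 and Ki67, checking the labeling around each nucleus in confocal stacks. Only nonvascular, Iba1-negative NG2+/Ki67+ cells will go into my power calculation.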